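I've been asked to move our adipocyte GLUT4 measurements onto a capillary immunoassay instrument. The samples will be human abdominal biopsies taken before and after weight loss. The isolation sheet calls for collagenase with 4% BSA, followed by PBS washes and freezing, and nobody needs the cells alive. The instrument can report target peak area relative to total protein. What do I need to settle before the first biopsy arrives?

My default would be to match lysates by BCA and let the total protein readout correct the rest, but both would count leftover BSA as adipocyte protein. They could agree nicely while I underload every capillary. Human adipocytes can retain albumin after three extra PBS washes, and changing the instrument doesn't change what is in the tube. Pairing won't protect me either, since a donor's two preparations need not retain the same amount.

On membranes, some antibodies also give a false band around 60 kDa, near GLUT4 at about 54, probably by sticking to albumin. I don't know whether mine would produce a corresponding peak.

The change that matters is taking BSA off the isolation sheet, starting with the digest.

First, I'll prepare albumin-free Krebs-Ringer-phosphate at pH 7.4, adding 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin. The tissue gets 45–60 minutes at 37°C and then goes through a 250 µm filter. Three washes follow in DPBS, with matching glucose and gentamicin and again no albumin.

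Next, I'll freeze the cells and combine them 2:1 with 1% SDS plus protease and phosphatase inhibitors. After 5 minutes at 95°C and 15 minutes of rocking at room temperature, I'll centrifuge at 14,000 rcf for 10 minutes and collect the aqueous layer. A gel would take 10 µg, but for capillaries I'll need to confirm buffer compatibility and find the linear range by dilution. Then I can normalize to total protein.

Will I lose precious cells? Yield appears unchanged without BSA, but there isn't much evidence behind that. I'll try spare tissue first, measure recovery and look for ruptured cells under the microscope. If that preparation is sound, both visits for every donor will be processed without BSA.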